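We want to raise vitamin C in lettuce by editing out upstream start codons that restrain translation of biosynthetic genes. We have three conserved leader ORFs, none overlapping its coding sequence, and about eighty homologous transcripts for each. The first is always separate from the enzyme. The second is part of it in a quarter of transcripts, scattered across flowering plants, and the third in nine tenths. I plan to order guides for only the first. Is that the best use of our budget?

Before ordering, compare each target's fused share, fused / (fused + separate), with known plant regulators scored in the same database. Confirm that they fall below 0.3, then shelve targets at or above it. That removes your third target but keeps the second. Genuine repressors can be fused in roughly a quarter of homologs through splicing, even across distant lineages, although that evidence comes from one family. The second could still encode part of the enzyme, so test both survivors in reporters and check lettuce isoforms before choosing guides.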